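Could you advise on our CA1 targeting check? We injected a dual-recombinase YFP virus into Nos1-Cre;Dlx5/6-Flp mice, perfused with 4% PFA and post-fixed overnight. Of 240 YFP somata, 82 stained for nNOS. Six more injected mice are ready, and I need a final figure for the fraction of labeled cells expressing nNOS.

Fix the next brains briefly in 1% PFA in 0.1 M phosphate buffer, pH 7.4, and drop the 4% perfusion along with the overnight step. Strong fixation can obscure nNOS, so your count might roughly double. That estimate has limited support, so include some 4% tissue in the same staining run. Pilot the shortest time that preserves YFP and structure. Report 100 × double-positive somata / YFP somata per animal as a lower bound, since nNOS sometimes appears only in processes. Expect pyramidal cells to stain as well.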